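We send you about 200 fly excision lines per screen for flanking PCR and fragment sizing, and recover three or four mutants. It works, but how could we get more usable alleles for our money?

Three or four per 200 is a normal yield, so the savings come mainly from enriching before you submit.

1. If the null should be lethal, sterile or visible, test lines over a deficiency first and send those that fail to complement. If you have a specific antibody, stain homozygotes first and keep lines with reduced signal, even if their band is normal. Sizing misses tiny or distant lesions, though how many alleles this costs is unknown.
2. For P elements, excise in a mus309 (Blm) mutant background, which gives more and larger deletions. Starting from the insertion nearest the coding sequence also helps.
3. Keep one excision per dysgenic male, to avoid paying for duplicates.
4. Pool five to ten lines, using primers a few kilobases apart so that shorter deletion products amplify preferentially. Check sensitivity with a known deletion.

If you simply need nulls, price up CRISPR with two guides, since screening a few dozen lines often yields several. Excision remains useful for an allelic series.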